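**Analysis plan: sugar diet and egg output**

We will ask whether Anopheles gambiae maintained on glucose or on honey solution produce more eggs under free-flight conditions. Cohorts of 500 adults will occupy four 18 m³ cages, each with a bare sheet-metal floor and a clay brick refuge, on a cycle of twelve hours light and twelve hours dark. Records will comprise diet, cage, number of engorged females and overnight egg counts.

Conventionally, one would compare counts from dishes left in total darkness. In large cages with shiny floors, however, females often lay on the floor under those conditions. A low count could then be blamed on diet when the eggs had simply missed the dish. We will therefore keep each dish dimly lit throughout every collection night of the diet comparison.

**Collection.** Two to three days after blood feeding, each cage will receive a 16 cm Petri dish containing a soaked sponge topped with filter paper. It will go beside the refuge before dusk, reachable from the entrance. A cool, dim lamp will be directed at it with minimal light falling on the metal. Room lighting will keep its schedule, and we will verify that the lamp stays powered after lights-out. Each morning we will retrieve the dish, extinguish the lamp and examine the floor.

**Calculation.** Marked floor patches will be cleaned before each collection and counted after it.

Floor eggs = patch eggs × floor area / total patch area.

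Capture fraction = dish eggs / (dish eggs + floor eggs).

**Calibration.** Support for the lamp is informal, and neither the size of the loss nor an ideal intensity or colour is established. Before comparing diets, we will rotate settings among comparable collections, including no lamp and the faintest that visibly marks out the dish. The lowest setting with high capture will then be fixed for both diets. If none works, we will try matte floor coverings.

**Comparison.** The outcome will be dish eggs plus estimated floor eggs per engorged female, with the cage cohort as the replicate. We will report capture for each diet so that a change in laying site is not read as a change in output.

**Quality check.** About 200 eggs per collection will be scored for hatching after three days, with 85–90% as an achievable benchmark.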